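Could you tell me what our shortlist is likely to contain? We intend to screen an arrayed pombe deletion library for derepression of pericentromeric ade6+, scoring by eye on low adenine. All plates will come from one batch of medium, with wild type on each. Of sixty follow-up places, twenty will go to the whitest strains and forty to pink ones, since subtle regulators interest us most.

People usually worry about adenine varying between plates, but your single batch and on-plate controls cover that.

I would look instead at reserving places for a faint signal. Unrelated disturbances can often imitate a small change more easily than a large one, and a quota admits them however poor that class turns out to be.

Your forty pink places are exposed in this way, probably because plenty of deletions change pigmentation independently of silencing. The whitest strains should include many established factors, whereas the pinks may include only a handful. You could spend two thirds of your effort there and still overlook mild mutants.

Drop the quota and let growth without adenine decide. This isn't widely tested, but it does as well as colour at the strong end, and its intermediate class has about four times the proportion of known silencing genes. Pin quadruplicates on adenine-free PMG at 32°C, and read them at around day five, once a sir2Δ control outgrows wild type. Score from 1 for strong growth to 4 for wild-type growth, with 3 meaning barely above wild type. Follow up all the 1s and 2s, even those that stay red.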